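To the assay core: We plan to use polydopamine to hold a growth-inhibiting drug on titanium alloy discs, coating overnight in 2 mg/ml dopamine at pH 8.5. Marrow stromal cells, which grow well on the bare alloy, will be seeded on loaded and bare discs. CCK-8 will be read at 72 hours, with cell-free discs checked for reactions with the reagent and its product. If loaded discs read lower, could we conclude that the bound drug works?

Interference from the dark film is the obvious concern, but your cell-free discs will reveal that. What troubles us is that the carrier appears in only one group, and the cells will live on it. Whenever a supporting layer arrives together with a treatment, anything the layer does is credited to the treatment. Even a layer that helps cells settle may reduce their later numbers, since settling and dividing are separate processes.

Here the carrier could push the reading in the very direction you hope for, making an inactive drug look effective. On surfaces that already support cells, a substantial coating of polydopamine alone can improve attachment yet slow division. The signal then exceeds the bare control for roughly 12 hours and falls below it over 24–72 hours, because there are fewer cells, each about as active as usual. This requires contact, so a harmless result with free polydopamine wouldn't exclude it. The cause is unknown and laboratories disagree, so it needs checking on your discs.

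Please add polydopamine-only discs, taken through the loading procedure without drug. Read all three groups at 6, 24, 48 and 72 hours, measure DNA to estimate cell number, and include EdU labelling to assess division. Credit the drug only with inhibition beyond that on the polydopamine-only discs.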